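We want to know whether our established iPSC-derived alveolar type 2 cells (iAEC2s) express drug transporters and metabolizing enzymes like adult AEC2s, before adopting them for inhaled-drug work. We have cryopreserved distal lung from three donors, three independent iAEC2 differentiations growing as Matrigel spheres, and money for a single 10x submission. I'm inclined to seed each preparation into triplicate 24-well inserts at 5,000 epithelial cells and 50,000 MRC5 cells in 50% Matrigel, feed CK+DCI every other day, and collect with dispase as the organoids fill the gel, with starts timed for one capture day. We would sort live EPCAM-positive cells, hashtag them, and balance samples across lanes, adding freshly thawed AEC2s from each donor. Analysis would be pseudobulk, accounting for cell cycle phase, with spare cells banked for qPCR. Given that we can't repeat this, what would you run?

The cells reaching the sequencer under this plan may no longer be the ones you want to judge. Your established iAEC2s grow as Matrigel spheres, and moving them into a tenfold excess of MRC5 exposes them to signals that could shift them towards transitional states. The donor cells would meanwhile be selected for proliferation and could lose mature functions, while any basal cells carried in could expand and still pass the EPCAM gate. Both cultures would also be responding to dexamethasone, which induces some drug-metabolizing genes. They could therefore resemble each other because both had changed. The thawed cells would expose drift on the adult side, but nothing would show what your iAEC2s were like before co-culture.

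Fibroblast carryover worries me less, since sorting and clustering should remove it. Balanced hashtagging handles lane effects, and cell cycle phase is already in your analysis, although adjustment cannot undo a change in identity. Thawing and dissociation will induce stress genes, but probably distort this comparison less than weeks of expansion.

The adult reference has its own weakness. EPCAM also collects club and ciliated cells, which would consume capture capacity and could leak transcripts for the very enzymes you care about into the AEC2 profiles. Sparse detection of transporters is a further limit, though pseudobulk and your banked cells should cope reasonably well.

I would drop the co-culture and submit six samples: the three differentiations in their usual sphere conditions, harvested at the age you would use for drug work, and uncultured AEC2s from the three donors, thawed that day. Sort the donor cells as live, EPCAM-positive and HTII-280-positive, keeping EPCAM alone for the iAEC2s, where HTII-280 is unreliable. Hashtag and balance as planned, treat each donor or differentiation as one replicate, and use the banked cells for qPCR before calling any transporter absent.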